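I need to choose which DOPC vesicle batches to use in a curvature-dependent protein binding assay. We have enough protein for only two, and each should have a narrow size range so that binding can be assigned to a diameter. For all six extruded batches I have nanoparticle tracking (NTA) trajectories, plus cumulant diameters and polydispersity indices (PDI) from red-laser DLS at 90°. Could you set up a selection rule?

Select on PDI together with the unconverted, number-weighted NTA relative variance (RV). Converting NTA to thin-shell intensity weighting typically puts RV about 40% under the PDI and barely helps the means. A batch with PDI near 0.2 could then pass a 0.1 cutoff, and you would spend your protein on mixed curvatures.

Estimate each distribution by iterative maximum likelihood from a flat start, stopping when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Direct track sizing tends to broaden the result, and forced lognormals tend to narrow it.

From counts Nᵢ at diameters dᵢ, compute pᵢ = Nᵢ/ΣNᵢ, m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². Choose two batches with well-separated means whose RV and PDI both stay below 0.1 across replicates. If too few qualify, prepare more.

Normally RV lies within about 0.05 of PDI, and m is up to 20% below the DLS diameter. Investigate much larger discrepancies with monodisperse beads and an aggregate check. Agreement supports your choice without proving the true width.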